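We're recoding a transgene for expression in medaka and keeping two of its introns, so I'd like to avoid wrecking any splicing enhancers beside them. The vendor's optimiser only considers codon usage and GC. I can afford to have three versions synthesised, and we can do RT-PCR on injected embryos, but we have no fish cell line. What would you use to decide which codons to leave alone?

I'd mainly use distance from the junctions, leaving the native codons for about 70 bases on either side of each intron. Enhancers tend to matter most there, and this protects them without relying on predictions that are poorly tested in medaka. If the exon between your introns is under about 200 bases, leave all of it alone.

Beyond those windows, scan with the human RESCUE-ESE hexamers and keep codons under clusters of overlapping hits. I'd prefer these even in a fish, because the zebrafish list is mostly C-rich, unlike typical A-rich enhancers, and may protect the wrong codons. Give the vendor these regions as fixed, or paste them back after optimisation.

I'd spend the three syntheses as follows, keeping the promoter, introns and UTRs identical.

1. Make a cautious version with 70-base flanks and enhancer clusters preserved, and the rest optimised. This is the one I'd expect to use.
2. Make a bolder version with only about 30 native bases per flank, choosing synonymous changes that retain predicted enhancers out to 70 bases.
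3. Make the fully native version as a splicing control, so you can distinguish recoding damage from introns that work poorly in medaka. If you already have it, use this slot for full optimisation, keeping the three exonic bases beside each splice site.

Before ordering, compare each design with the original using MaxEntScan or SpliceAI and remove strong new splice sites. Both are human-trained, so treat them as warnings. Check for new polyadenylation signals too.

Inject DNA at the one-cell stage and collect three pools of 10 to 20 embryos per construct once the promoter is active. Treat the RNA with DNase and include no-RT controls, because leftover plasmid looks just like intron retention. Use transgene-specific primers across each intron and across both, and sequence the products to catch small shifts. Compare protein output as well, since nonsense-mediated decay can hide mis-spliced RNA.

If only the native version splices properly, swap native segments back into the cautious one, starting with the middle exon.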